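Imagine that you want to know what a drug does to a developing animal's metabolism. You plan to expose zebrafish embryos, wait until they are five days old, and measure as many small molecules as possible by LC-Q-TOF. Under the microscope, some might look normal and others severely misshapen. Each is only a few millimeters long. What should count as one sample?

Your instinct is to combine ten for more signal. Yet one larva can give you about as many features that survive quality filtering. And those misshapen animals differ metabolically from the rest, so combining them blurs the biology you came to study.

Not every lab finds equal coverage. Take one clutch and run about five singles beside five pools of ten, with blanks, dilutions and repeat injections. If singles miss your metabolites or measure them poorly, pool as few lookalikes as necessary. If they hold up, score each larva and make it its own replicate.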